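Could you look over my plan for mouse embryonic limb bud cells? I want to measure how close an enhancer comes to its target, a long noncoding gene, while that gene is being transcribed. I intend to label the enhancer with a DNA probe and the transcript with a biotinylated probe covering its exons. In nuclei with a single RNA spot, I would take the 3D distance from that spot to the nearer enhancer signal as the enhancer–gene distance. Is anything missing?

You need to establish that the RNA spot sits at the gene. In fetal pig muscle, roughly three in four single H19 spots are away from both loci, some by over 2 µm. If your transcript behaved similarly, you would mistake displaced RNA for a distant enhancer.

Why would a spot be out there? My best guess is that the RNA leaves the gene and builds up elsewhere, with off-target binding and movement during preparation as less likely answers. Will yours do it? Being noncoding does not tell us, since MEG3 stays at its locus in that same muscle. Check it in your limb cells as follows.

1. Prepare fixed, permeabilized cells with their 3D structure preserved. Include slides for a reference transcript known to remain at its gene.
2. Treat a control slide with 200 µg/ml RNase for 1 h at 37 °C before hybridization.
3. Hybridize the RNA probe without denaturing the cells. One way to stabilize the signal is to develop it with streptavidin–peroxidase and tyramide.
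4. Permeabilize again with 0.25% Triton X-100 in cytoskeleton buffer for no more than 3 min.
5. Add a DNA probe for the gene itself in another colour. Denature at 75 °C for 8 min and hybridize overnight at 37 °C.
6. Collect confocal stacks of about 50–100 nuclei. Measure from each RNA centre to the nearest allele centre in 3D. A workable limit for adjoining is 1 µm, with z-steps of 0.284 µm.

Accept the tag if RNase removes the spots and they adjoin an allele about as often as the reference spots do. If many are distant, do not assign them to the nearest allele. Try an intron-only probe and repeat the check.

Once a probe passes, use it to pick the active allele and measure from that allele's DNA signal to the enhancer. Until then, call your values RNA-to-enhancer distances.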